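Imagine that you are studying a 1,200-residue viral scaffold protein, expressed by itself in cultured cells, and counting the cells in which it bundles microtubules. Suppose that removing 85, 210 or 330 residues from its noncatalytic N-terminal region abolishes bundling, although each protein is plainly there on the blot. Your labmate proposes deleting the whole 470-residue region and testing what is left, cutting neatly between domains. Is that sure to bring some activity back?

No. Recovery is known from one herpesvirus construct, its cause is unknown, and that deletion actually cuts into a domain, so neat boundaries promise nothing. Yet without this test you could call a dispensable region essential, since your three truncations may share one defect.

So make the deletion. Assay and blot two independent clones beside wild type, a null and an inactive truncation. If the protein is absent, move the boundary. If it is inactive, check folding and another endpoint before claiming a requirement. If it reproducibly beats the null, call the region dispensable for bundling and give the percentage.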